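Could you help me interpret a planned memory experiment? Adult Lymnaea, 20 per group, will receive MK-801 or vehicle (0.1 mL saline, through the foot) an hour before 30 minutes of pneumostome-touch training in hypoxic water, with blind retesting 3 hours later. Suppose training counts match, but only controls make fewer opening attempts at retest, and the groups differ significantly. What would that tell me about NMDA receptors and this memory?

I'll start with what produces the count: hypoxia drives the snail to surface, its breathing circuit opens the pneumostome, and touches teach it to try less often. MK-801 enters the haemolymph and can reach the ganglia, so it could affect any of those steps.

Could the injection itself erase the memory? Stress can alter learning in Lymnaea, but the controls receive the same needle and volume and still remember. The same would hold for any cosolvent, provided it is matched. That cannot explain the difference.

Next I wonder whether the drug changes breathing or delivers a weaker lesson. Each attempt earns a touch, so matching training counts mean similar respiratory drive and similar reinforcement. Some drug may remain at retest, but sedation would lower attempts and resemble memory, the opposite of this result. To hide an intact memory, it would need a delayed stimulation of breathing large enough to cancel the learned decline, despite showing none during training. I think that unlikely.

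Finally, some drug could act on other targets, including nicotinic channels. That matters increasingly at high concentrations, and agreement with a different antagonist, such as AP5, would strengthen the attribution.

I would read the result as evidence that MK-801 impairs three-hour, intermediate-term memory for this conditioning, supporting a requirement for NMDA-type receptors. Because the drug is given before training and may persist, I could not say whether they are needed for acquisition, consolidation or retrieval. Injections just after training or just before retest would help separate those stages.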